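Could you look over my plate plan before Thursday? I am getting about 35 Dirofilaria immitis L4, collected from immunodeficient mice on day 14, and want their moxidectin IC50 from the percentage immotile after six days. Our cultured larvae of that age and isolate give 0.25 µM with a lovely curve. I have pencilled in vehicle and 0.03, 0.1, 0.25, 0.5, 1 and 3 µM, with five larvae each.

Move the series upward, or you may paralyse nothing. Culture produces mobile but underdeveloped larvae, and those from mice can require roughly two orders of magnitude more drug. Assign your seven groups to vehicle and 0.3, 3, 10, 30, 60 and 100 µM. Beforehand, confirm that the highest doses stay dissolved in complete medium, and give the control the highest solvent percentage. Expect an IC50 in the tens of micromolar, though supporting data are sparse. If immotility never reaches 50%, report the IC50 as exceeding your highest usable concentration.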